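A hasty reader would call a cancer cell line resistant if six days with an inhibitor of the enzyme MTAP left it growing while a sensitive line responded. Yet it may be highly sensitive by day twelve, possibly after compensating for a while with extra enzyme. A working positive control shows only that the test was long enough for that control.

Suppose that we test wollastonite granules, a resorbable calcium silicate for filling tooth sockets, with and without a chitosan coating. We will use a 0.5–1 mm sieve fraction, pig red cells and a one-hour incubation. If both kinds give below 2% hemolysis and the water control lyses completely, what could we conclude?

The control acts at once, while the samples react slowly, and an early negative cannot distinguish a delayed effect from none. Water stands in for the promptly sensitive line, and the granules may be the late responders. Calling them safe, or the coating pointless, would be premature.

Related silicate scaffolds can look identical at one hour and cause large, very different amounts of lysis by 24 hours. Treat that as a possibility to test for wollastonite.

1. Record only that no hemolysis was detected at one hour.
2. Set up separate 1-hour and 24-hour triplicates at 37 °C, keeping mass and volume constant.
3. Give each time its own saline control, water control and granule blanks.
4. Repeat with fresher cells if the saline control lyses appreciably overnight.
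5. Report both times, and compare the materials at 24 hours.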